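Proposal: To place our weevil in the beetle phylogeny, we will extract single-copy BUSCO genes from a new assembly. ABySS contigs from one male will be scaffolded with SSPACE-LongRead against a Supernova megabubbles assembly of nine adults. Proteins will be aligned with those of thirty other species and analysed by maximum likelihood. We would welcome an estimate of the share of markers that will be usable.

Review: The plan selects genes for appearing once, yet draws on a source in which the same region is often written twice. Supporting material can contribute content as well as order, and when it does, the product inherits its surplus. In this case the support is the megabubbles export, with both haplotypes of its phased regions. Alleles will be scored as duplicate genes, and your filter will discard perfectly good orthologues. Completeness may look excellent while the usable share shrinks, quite possibly to a minority.

You should expect this guide to make many or most complete BUSCOs falsely duplicated, however clean the ABySS contigs are. Please replace it with one pseudohap2 pseudo-haplotype from one individual. Simply re-exporting the nine-adult assembly is not known to work. Since a pseudo-haplotype may itself keep some allelic copies, the methods should also commit to assessing its BUSCO duplication, its read depth for regions at half coverage, and its length against a single-individual k-mer estimate. State that any haplotigs indicated will be treated with Purge Haplotigs, and the guide reassessed, before scaffolding.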